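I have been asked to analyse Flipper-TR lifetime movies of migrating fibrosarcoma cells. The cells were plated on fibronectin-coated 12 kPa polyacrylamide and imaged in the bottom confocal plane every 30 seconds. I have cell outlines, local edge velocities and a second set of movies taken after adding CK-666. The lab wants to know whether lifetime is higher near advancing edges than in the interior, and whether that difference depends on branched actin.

The natural first move is to bin lifetime by distance from the outline and compare edge with interior. Is there anything here to stop me?

That comparison misleads on glass or PDMS. There, adhered membrane reads about 0.25 ns below free membrane, and the bottom slice catches free membrane curving upward at the outline. The result is a 1–2 µm rim of high lifetime, even without actin dynamics, which has to be judged against actin-arrested cells.

These cells, however, sit on 12 kPa polyacrylamide. The top-bottom difference is not evident on such gels between 0.1 and 50 kPa, so I have no reason to subtract a rim or discard the outer bins.

I will go ahead with the ordinary profiles. I will select sectors advancing faster than 0.2 µm/min, bin from the outline to at least 10 µm inward, and calculate edge minus interior for each cell. If branched actin drives the gradient, CK-666 should lower lifetime and weaken the slope. I will report nanoseconds, since tension units would need a calibration for this line.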